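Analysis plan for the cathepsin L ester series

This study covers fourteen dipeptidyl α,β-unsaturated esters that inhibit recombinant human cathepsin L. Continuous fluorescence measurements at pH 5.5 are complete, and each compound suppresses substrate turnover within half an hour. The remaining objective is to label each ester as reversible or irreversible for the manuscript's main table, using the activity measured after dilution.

The usual practice is to dilute once progress curves have plateaued, but a plateau shows only that the enzyme is inhibited. These mild electrophiles may need hours more to become irreversible, so early dilution can mislabel them.

We will therefore preincubate enzyme (100 nM) with each ester (500 nM) for both 1 and 12 hours, alongside reversible and irreversible references. Vehicle controls will be aged identically, since cathepsin L alone may lose a third to a half of its activity overnight. Following 100-fold dilution into substrate at five times Km, we will calculate R = final rate/matched control rate.

Esters will be labelled irreversible on this timescale if R is negligible twice, reversible over 12 hours if it is substantial and stable, and provisionally slowly irreversible if it falls towards zero. Because the 12-hour choice rests on sparse evidence, we will verify compound stability and extend sampling wherever R is still declining.

Low R will prompt inspection for upward curvature and native mass spectrometry after removal of unbound ester. The table will list preincubation times.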